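On a galactose plate, yeast overproducing a toxic enzyme can fail to grow even when its active site is mutated. Catalysis then seems irrelevant to the toxicity. Probably, however, the mutant retains a trace of activity, and sheer abundance makes that trace count.

In speech research, software can be set to erase the natural variation in the vowels that speakers hear themselves say. Much survives, probably because tracking and filtering are imperfect, so unchanged speech cannot show that hearing is irrelevant. Both mistakes come from trusting an intended zero without measuring it.

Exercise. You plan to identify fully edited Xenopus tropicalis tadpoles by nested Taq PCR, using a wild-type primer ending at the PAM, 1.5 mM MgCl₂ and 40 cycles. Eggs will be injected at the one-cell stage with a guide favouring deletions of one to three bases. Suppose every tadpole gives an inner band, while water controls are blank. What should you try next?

Solution. The unmeasured zero is amplification from edited DNA. A short deletion weakens priming as the active-site mutation weakens catalysis, and repeated doubling can make up the difference as overproduction does. Fully edited tadpoles may therefore give bands, and a good guide could be abandoned.

Measure what the assay really delivers, using wild type and sequenced small-indel templates. Run an annealing gradient, since extra heat can suffice in ordinary mix at 16–30 cycles. Because that works for some labs and not others, also test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. In mice, 0.8–1.0 mM can keep indels blank for 40–45 cycles, but the frog window must be found by experiment. Work just above where wild type disappears, confirm that mutants are blank and 1% wild type is visible, and rescreen.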